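An RNA biochemist would naturally assume that the harsh detergent Empigen spares only proteins directly touching, or crosslinked to, RNA. Yet one assembly, the exon junction complex, locks around RNA so firmly that even an indirectly attached member still pulls the RNA out of solution.

Protein analysts might likewise expect little collagen IV signal from tissue sheets dissolved with collagenase. It remains among the strongest in the mass spectrometer, probably because its resistant ends are easily detected. Both measurements need only a sturdy remnant.

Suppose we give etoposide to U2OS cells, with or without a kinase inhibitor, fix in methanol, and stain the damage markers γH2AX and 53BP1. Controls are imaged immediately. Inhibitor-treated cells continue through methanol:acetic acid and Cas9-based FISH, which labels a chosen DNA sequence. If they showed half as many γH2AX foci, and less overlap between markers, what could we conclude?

One group undergoes an extra harsh treatment, inviting us to blame it for everything. But a firmly lodged signal can outlast its surroundings. The acid corresponds to the detergent or enzyme, and the bound antibodies to the remnant, although why they persist is unproven. Dismissing the lower count as stripped antibody could discard a real drug effect.

Methanol:acetic acid largely abolishes histone staining when it precedes the antibodies, but staining completed on methanol-fixed cells can survive without crosslinking, with about the same focus counts. Contrast can fall, however, and measured overlap can slip from roughly 0.8 to 0.6. The halved count is therefore a promising lead, while the reduced overlap could be processing alone.

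Laboratories report mixed results, so check that control counts hold through both acid and FISH. Then process both groups identically: finish both antibody layers, refix in 1:1 methanol:acetic acid for 20 minutes at −20°C, hybridize, and set thresholds on those fully processed samples.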